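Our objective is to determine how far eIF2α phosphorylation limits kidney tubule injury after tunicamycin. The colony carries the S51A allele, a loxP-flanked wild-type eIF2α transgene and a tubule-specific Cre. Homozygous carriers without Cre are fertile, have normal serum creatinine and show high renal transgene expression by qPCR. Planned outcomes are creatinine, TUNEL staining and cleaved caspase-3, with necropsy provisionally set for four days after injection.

The reference group will be Cre-negative heterozygous littermates carrying the transgene. Cre-negative homozygotes will be analyzed separately as possible partial loss-of-function animals. Their high mRNA may produce little wild-type protein alongside the competing mutant form, leaving enough for ordinary life but too little for ER stress. Comparing only homozygotes with and without Cre could therefore conceal much of the effect.

Total kidney eIF2α protein will be expressed as a ratio, R, to that of nontransgenic mice. We will estimate the wild-type share as (R − 1)/R and flag values below the heterozygote's nominal 50%. This is only a warning sign, because it assumes constant mutant protein and no protective level has been established.

Rescue may differ between lines and tissues, so a pilot will follow homozygous and heterozygous carriers, each with and without Cre, for all four days under close monitoring and humane endpoints. Rescued homozygotes will qualify as controls only if phosphorylation, CHOP induction, injury and survival match those of heterozygotes.

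Necropsy will be moved ahead of the first deterioration in any group. If that precedes day four, later sampling will require a lower-dose pilot.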